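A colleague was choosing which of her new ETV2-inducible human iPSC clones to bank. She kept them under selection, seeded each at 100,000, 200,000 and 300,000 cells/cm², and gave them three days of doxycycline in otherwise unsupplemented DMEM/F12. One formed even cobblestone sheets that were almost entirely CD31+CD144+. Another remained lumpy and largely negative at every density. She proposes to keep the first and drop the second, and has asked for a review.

The customary screen keeps whichever clone converts best, and its weakness is that poor culture conditions can make a good clone look defective. During ETV2 induction, a capable line may give only about one-third endothelial cells in LaSR, around four-fifths in mTeSR and more than nine-tenths in plain DMEM/F12. Insulin alone reduces purity, although it cannot explain that whole order, since mTeSR contains it too. Thin seeding is a further handicap.

Neither problem affects this screen. She used insulin-free, unsupplemented medium across the appropriate density range, and her successful clone shows that the reagents worked. The difference can reasonably be assigned to the clones. Her choice stands, and she should finish as follows.

1. She should drop the poor converter and bank uninduced cells of the good one, with routine karyotype and mycoplasma checks.
2. She should thaw a test vial, maintain selection, and plate single cells on Matrigel in mTeSR with ROCK inhibitor. The density should be whichever of her three best combined purity with yield per input cell.
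3. When the layer is almost confluent the following day, she should begin three days in plain DMEM/F12 with 1 µg/mL doxycycline, then repeat the flow measurement. A falling cell count is expected and is no reason to reject the clone.
4. To rebuild numbers, she should transfer about 30,000 cells/cm² onto collagen IV in human endothelial serum-free medium containing 2% B-27 and 20 ng/mL FGF2. Insulin is acceptable by then.
5. She should confirm acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α.

Support for the medium ranking is narrow, comes from high-copy clonal material and is mixed across labs. She can check it for her chosen clone by including an mTeSR induction well with the test vial. Banking need not wait for that.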